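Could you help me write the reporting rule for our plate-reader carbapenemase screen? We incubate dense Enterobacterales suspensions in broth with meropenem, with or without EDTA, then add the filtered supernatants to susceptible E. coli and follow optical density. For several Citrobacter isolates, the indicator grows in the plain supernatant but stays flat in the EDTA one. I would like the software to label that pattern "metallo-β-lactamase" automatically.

Those curves arise when EDTA blocks a metalloenzyme, but possibly also when it suppresses crowded cells whose weak chromosomal serine enzyme was consuming the drug. How often that happens is unknown, so label them "unconfirmed" and keep precautions.

First, obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Next, add imipenem wells with and without relebactam, serine and metalloenzyme controls, and an EDTA-only indicator well. Drug protection by relebactam favors a serine enzyme. Sequence unresolved isolates. Never let susceptibility and negative PCR alone clear the flag, because IMP-27 producers can show both.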